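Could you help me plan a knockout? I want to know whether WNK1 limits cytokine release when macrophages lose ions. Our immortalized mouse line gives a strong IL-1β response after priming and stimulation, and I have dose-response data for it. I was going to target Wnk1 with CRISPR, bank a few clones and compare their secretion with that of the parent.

I would use inducible deletion and skip cloning. WNK1 restrains NLRP3 by limiting ion loss, so your responsive line will probably yield only wild-type and heterozygous survivors. Heterozygotes will not help, since one allele maintains that restraint. Parents without NLRP3, ASC or caspase-1 allow nulls to grow, but would abolish your readout.

1. Immortalize macrophages from homozygous floxed Wnk1 mice carrying CreERT2.
2. Grow all the cells you need while the gene is still intact.
3. Treat with 4-hydroxytamoxifen for 48 hours, choosing the dose by WNK1 immunoblot. Run a gradient gel and transfer overnight in the cold.
4. Prime and stimulate promptly, alongside identically treated controls that cannot delete Wnk1.
5. Measure both IL-1β and LDH release, including unstimulated wells, and induce a fresh batch for each repeat.

Primary macrophages from homozygous floxed LysM-Cre mice are a viable alternative. Pyroptosis during cloning is an inference, so use your unstimulated wells to judge how long deleted cells remain healthy.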